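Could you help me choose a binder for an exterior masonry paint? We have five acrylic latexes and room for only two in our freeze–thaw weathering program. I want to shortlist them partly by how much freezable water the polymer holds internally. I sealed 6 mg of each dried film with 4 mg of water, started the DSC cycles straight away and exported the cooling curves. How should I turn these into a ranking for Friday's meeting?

Postpone the shortlist, because those curves could make a binder look free of freezing bound water merely because it was barely wetted. Cycling freshly combined film and water can leave that peak missing and understate total bound water by as much as half.

Cut equally thick pieces of all five films, record their dry masses and give them a week in a generous volume of deionized water. Only then load, rescan and rank them. This timing is established for few binders, so track the mass of extra pieces each day. If any are still swelling, present the ranking as a seven-day comparison.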